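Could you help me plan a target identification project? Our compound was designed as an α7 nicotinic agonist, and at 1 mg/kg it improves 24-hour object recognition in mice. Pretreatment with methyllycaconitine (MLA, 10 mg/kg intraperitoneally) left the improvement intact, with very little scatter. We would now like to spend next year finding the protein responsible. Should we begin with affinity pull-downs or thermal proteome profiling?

Hold off on both, because the protein could still be α7. MLA enters the brain poorly, and your dose may cover only about one receptor in six. Under simple competition, occupancy f multiplies the agonist concentration needed by 1/(1 − f). That gives a shift of about 1.2-fold, against 50-fold at 98% occupancy. Some agonists aid memory while occupying under a fifth of receptors, so yours could easily have kept working. Low scatter cannot repair that.

I would do the following first.

1. Switch to NS-6740, which enters the brain readily and desensitizes α7 while barely opening the channel. Expect nearly full occupancy at 10 mg/kg subcutaneously.

2. Show that it suppresses your compound's α7 currents in vitro. Test it on your compound's other targets too, since it inhibits 5-HT3A at micromolar concentrations.

3. Above all, measure brain occupancy. Use about four separate mice per dose, with the behavioral route and timing. Incubate forebrain homogenate with 0.5–1 nM tritiated A-585539 for five minutes at 4°C, filter, and subtract nonspecific binding defined with excess MLA. Percent occupancy is 100 × (1 − treated specific binding/vehicle specific binding). Confirm that it holds across incubation times, as dissociation lowers the estimate.

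4. Give a nearly saturating blocker dose 10 minutes before a low, reliably effective dose of your compound, and train 30 minutes after that.

5. Confirm that the blocker alone alters neither memory nor exploration, and that it blocks a known α7 agonist on this schedule.

The low MLA estimate rests on thin evidence, and experience elsewhere is mixed, so include MLA in your binding assay.

If the improvement disappears, α7 is supported and the search may be unnecessary. If it survives verified blockade, proteomics becomes reasonable, ideally after a check in α7 knockouts, because NS-6740 may spare signaling that does not need channel opening.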